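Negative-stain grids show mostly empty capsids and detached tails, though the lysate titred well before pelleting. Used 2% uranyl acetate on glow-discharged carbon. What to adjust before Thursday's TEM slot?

Pelleting is the likeliest culprit, since hard spins and rough resuspension snap tails and trigger DNA ejection. Titre the resuspended material today and compare total PFU with the input, allowing for phage left in the supernatant. A large loss points to the preparation, while good recovery points to staining.

For Thursday, go back to filtered lysate. At 10^9 PFU/ml or more, try it directly on the grid. If it needs concentrating, spin at about 20,000 to 25,000 g for an hour at 4°C, cover the pellet with SM buffer and let it loosen overnight in the fridge without vortexing. Keep about 10 mM magnesium present, because resuspending in water or anything containing EDTA can also empty heads. If recovery stays poor, use a 100 kDa centrifugal filter at low speed.

Uranyl acetate is less likely to be responsible, but its acidity upsets some phages. Adsorb for one minute, rinse briefly on two drops of 0.1 M ammonium acetate and stain for 15 to 30 seconds. Avoid phosphate buffers, which precipitate uranyl. Make parallel grids with neutral 2% ammonium molybdate or phosphotungstate.

Take both unspun and gently concentrated samples, each in two stains, and look at the unspun first. Some empty heads and free tails are normal in any lysate, so you only need enough intact particles to measure, ideally about 20.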